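A hasty observer, finding pink swellings on hormone-treated chickpea roots, would count them all as nodules containing symbiotic bacteria. Yet cytokinin can induce uninfected swellings that also turn pink, through an unidentified pigment. Stained sections tell them apart.

In nematodes, the supposedly excretory glt-3 promoter also operates in other embryonic tissues. A gene restored under its control might therefore repair a defect from somewhere unexpected. In each case, an identifying sign has an overlooked second owner.

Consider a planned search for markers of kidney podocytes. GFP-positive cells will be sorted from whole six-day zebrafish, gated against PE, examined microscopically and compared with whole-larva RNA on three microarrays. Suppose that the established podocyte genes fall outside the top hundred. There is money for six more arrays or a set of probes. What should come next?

Green, like pink, is a lone criterion that may have other owners, whose products will be booked to the target. Here these are probably digestive cells, either naturally fluorescent or, like the worm's tissues, using the promoter. Their genes could make a useful sort look worthless.

Highly expressed, organ-exclusive transcripts, especially pancreatic enzymes, can surpass both true markers and stress genes despite gating and microscopy. More arrays will not remove them. Assign the leading genes to tissues, and set aside any pancreatic block together with genes that covary with it. Then spend the money on probes for candidates ranked around the established podocyte genes, and hybridize them to intact larvae.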